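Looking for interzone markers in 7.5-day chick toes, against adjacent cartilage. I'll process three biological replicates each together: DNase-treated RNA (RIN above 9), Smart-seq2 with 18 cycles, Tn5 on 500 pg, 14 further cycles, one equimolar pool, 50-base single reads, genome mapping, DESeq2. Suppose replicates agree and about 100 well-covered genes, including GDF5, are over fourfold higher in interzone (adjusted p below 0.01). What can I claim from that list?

Let's follow an interzone cell out of the embryo. It loses its circulation, cools, is pulled from its neighbours and waits for lysis. Within tens of minutes it may induce stress genes such as FOS, JUN and EGR1, which a high RIN would not reveal. To generate our list, though, that response would have to be much stronger than in cartilage from the same toe and span about a hundred genes. With ordinary prompt, cold dissection, we might get a few such entries, but the cell will retain its developmental identity. GDF5 enrichment supports our having collected the intended tissue.

Now we follow one of its messages. After lysis, regulation stops. The message is primed at its poly(A) tail, copied, amplified for 18 cycles, tagmented and amplified for 14 more. Its length and GC content affect how well it survives those steps, but the same message from cartilage meets the same conditions. A fourfold artefact would need a consistent tissue-specific bias, which is unlikely with intact RNA, joint processing and one pool. Random amplification noise mainly affects scarce templates and would make replicates disagree, whereas our genes are well covered and consistent. Fifty-base reads are adequate for gene counts, and DESeq2 normalisation should handle the abundant matrix transcripts in cartilage with errors far below fourfold.

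We can therefore claim about 100 genes whose transcripts are reproducibly enriched in interzone relative to adjacent cartilage in 7.5-day chick toes, with GDF5 as a positive control. They are well-supported candidate markers. The comparison doesn't establish that they are exclusive to the interzone, expressed by all its cells or needed for joint formation. In situ hybridisation of the best candidates would show which mark the joint most cleanly.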